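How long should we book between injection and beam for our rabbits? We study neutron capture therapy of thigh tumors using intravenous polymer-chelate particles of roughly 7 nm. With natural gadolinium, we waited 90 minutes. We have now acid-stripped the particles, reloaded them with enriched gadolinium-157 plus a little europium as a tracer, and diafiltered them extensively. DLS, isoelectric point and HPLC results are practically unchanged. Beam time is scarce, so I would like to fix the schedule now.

A DLS reading arises from scattered light, and each particle contributes in proportion to its diameter to the sixth power. The largest dominate, so diafiltration can remove the smallest with little effect on the result. Isoelectric point and HPLC retention can stay put too. Kidneys, however, discriminate sharply around 6–8 nm, where a hidden 1–2 nm increase could leave your rabbits' blood full of gadolinium at 90 minutes. I would do the following before booking.

First, run old and new material together by Taylor dispersion with ICP-MS detection. Separate intact particles from fragments by fitting summed Gaussians. Each component's mean elution time t and temporal variance σ² give D = r²t/(24σ²), with r the capillary radius. Convert to diameter with kT/(3πηD), using thermal energy kT and viscosity η.

Second, and most important, follow both materials in tumor-bearing rabbits at the treatment dose, however well the sizes agree. Use 1, 4 and 24 hours, 7 days and your old 90 minutes, with at least three animals per material at each. Assay both metals in blood, tumor, kidney, liver, spleen and everything the beam crosses.

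Third, pick a window for each material in which blood and thigh muscle have largely emptied but the tumor is still well loaded. Maximum tumor uptake may come too early. If blood is high at one sample and clear at the next, sample between them.

Fourth, see whether tissues retain the injected europium-to-gadolinium ratio, which suggests stability but cannot prove it. Follow up any extra liver accumulation with enzymes and histology.

Fifth, if the windows differ, also treat groups at a shared interval. Otherwise you could credit enrichment for an effect of timing or exposure.

This advice rests on limited mouse evidence, and size is only the suspected cause. Your own curves will show whether it holds in rabbits.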